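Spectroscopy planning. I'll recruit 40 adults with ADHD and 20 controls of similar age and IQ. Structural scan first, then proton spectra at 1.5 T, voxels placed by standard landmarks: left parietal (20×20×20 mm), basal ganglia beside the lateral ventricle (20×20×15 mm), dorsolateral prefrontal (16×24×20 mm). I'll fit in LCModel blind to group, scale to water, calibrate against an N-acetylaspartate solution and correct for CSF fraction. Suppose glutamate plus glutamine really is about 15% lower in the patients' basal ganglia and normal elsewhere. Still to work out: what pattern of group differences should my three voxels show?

Your voxels hold about 8, 6 and 7.7 mL, so each will mix tissues, and CSF correction won't equalise their grey and white matter. If grey matter has roughly 1.5 to 2 times the glutamate plus glutamine of white, a five-point group difference in grey fraction shifts the result by about 2–3%. Erasing or mimicking your effect would take a systematic difference of over 20 points, which is implausible with standard landmarks in similar adults. The neighbouring ventricle could dilute the basal ganglia signal, but you already correct for that.

Precision matters more, since these overlapping resonances are hard to fit at 1.5 T. Assuming roughly 15–20% scatter between people, 40 patients and 20 controls give a standard error of about 4–5.5% on the difference. Your effect is around three standard errors, so detection is likely, though less assured after correction for multiple comparisons.

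You should see glutamate plus glutamine about 15% lower in the patients' basal ganglia, with parietal and prefrontal differences scattered within several percent of zero. Tissue composition is unlikely to change that pattern.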